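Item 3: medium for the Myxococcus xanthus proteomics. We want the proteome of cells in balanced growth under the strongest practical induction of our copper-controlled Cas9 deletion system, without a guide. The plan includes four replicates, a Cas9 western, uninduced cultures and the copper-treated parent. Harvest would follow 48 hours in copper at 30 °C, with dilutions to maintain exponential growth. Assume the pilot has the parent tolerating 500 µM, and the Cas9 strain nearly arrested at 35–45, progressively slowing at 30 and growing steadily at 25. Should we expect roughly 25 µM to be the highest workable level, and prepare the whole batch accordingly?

The parent tolerates twenty times the proposed copper concentration, so ordinary metal toxicity is a poor explanation for arrest at 35 to 45 µM. The limit most plausibly comes from inducing the construct. Cas9 can burden cells or bind DNA nonspecifically without a guide, so leaving the guide out gives no reason to expect the strain to approach its parent's tolerance. Whatever the mechanism, the pilot measured the limit in the relevant strain.

Balanced growth requires a constant growth rate, which excludes 30 µM because those cultures progressively slow. The true boundary might lie at 27 or 28, but locating it would probably buy little extra induction while leaving less room for small differences between flasks. Steady growth at 25 is the behaviour the experiment needs.

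Over 48 hours, or roughly ten to twelve generations, cells with reduced expression could gain ground. That is a serious risk where induced cells are nearly arrested, but rare mutants have much less opportunity to take over a steadily growing population. Induction might also weaken as cells adjust to copper, though the planned western will show whether Cas9 is present, and four replicates will help expose an aberrant culture. Dilution into the same copper medium maintains the inducer supply and prevents nutrient exhaustion. Copper will alter some proteins on its own, but the treated parent accounts for that, while the uninduced cultures account for carrying the construct. None of these concerns calls for another pilot.

Roughly 25 µM is therefore the reasonable working ceiling for this strain under the pilot's conditions. Prepare the whole batch of induction medium at that level, with the uninduced cultures' share left unsupplemented as planned, and proceed.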